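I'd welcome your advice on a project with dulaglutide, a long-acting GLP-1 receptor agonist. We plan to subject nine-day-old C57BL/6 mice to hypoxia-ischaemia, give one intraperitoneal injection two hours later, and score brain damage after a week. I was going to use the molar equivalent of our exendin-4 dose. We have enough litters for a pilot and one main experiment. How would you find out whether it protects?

Spend the pilot on blood glucose before you fix the dose. A long-acting agonist can cause rapid, prolonged hypoglycaemia in injured mouse pups, and can show no benefit at a dose taken from exendin-4 even though a lower dose with glucose protects. That has not been established for your drug, strain, age or delay, which is the reason to measure it.

1. Randomise injured pups to the candidate dose or vehicle, using the two-hour delay that you intend for the main experiment. Keep warmth and time away from the dam equal.

2. Measure blood glucose 30 minutes, 2 hours and 24 hours after injection. The first sample catches a quick fall, and the last shows whether it persists. Histology a week later would reveal neither.

3. If glucose is lower with dulaglutide, first try reducing the dose and adding oral glucose together. Half the dose with 2 mg/g glucose, started at injection, is a reasonable opening attempt. Repeat the readings to confirm correction and to schedule further feeds.

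4. If both groups are equally low, look at the surgery, hypoxia and nursing before changing the drug. If both are normal and the pups tolerate treatment, carry the candidate dose forward.

5. Run the main experiment with allocation within litters and blinded scoring. If the treated animals receive glucose, include injured animals given vehicle and the same supplement.

6. Report mortality for each group. Should you assign the highest injury score to dead pups, add an analysis of survivors alone, since deaths can offset protection in the group average.

7. If there is no benefit despite normal glucose, examine other toxicity, drug exposure, the treatment window and statistical power.

Start with the injured pilot animals, and commit the remaining litters to a regimen that keeps their glucose normal through the first day.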